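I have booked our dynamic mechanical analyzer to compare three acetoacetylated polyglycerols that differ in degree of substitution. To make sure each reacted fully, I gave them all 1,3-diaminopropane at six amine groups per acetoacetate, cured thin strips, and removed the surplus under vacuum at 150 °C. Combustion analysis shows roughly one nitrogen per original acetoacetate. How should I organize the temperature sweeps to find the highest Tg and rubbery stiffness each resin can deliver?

Make strips near stoichiometry before you use that booking, because your present ones may understate both properties. At sixfold feed, many diamines attach at only one end. The free end of 1,3-diaminopropane can apparently attack its own enamine, forming a cyclic aminal that uses up an acetoacetate without joining chains. Hot vacuum does not reliably undo this, even in thin strips.

1. Count the possible ring as the spacer atoms plus three. Yours has six members, which is favorable, so expect Tg to peak and then decline with feed.

2. Prepare each resin at 1.0, 1.2, 1.5, 2.0 and 2.5 amines per acetoacetate, and compare the resins at their individual maxima. This change matters most. Include a long ether diamine as a control, which should give a plateau. Prefer such a diamine if you must use an excess.

3. Collect infrared spectra before and after stripping. Enamines absorb near 1649 and 1597 cm⁻¹. An ester band returning at 1739 cm⁻¹ with one near 1238 cm⁻¹ suggests aminal, whereas unreacted acetoacetate also shows its ketone at 1714 cm⁻¹.

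4. Run all sweeps at one frequency and heating rate. Report the width of the tan delta peak as well as its position, since the transition may be broad.

5. Judge crosslinking by rubbery modulus or swelling. Your nitrogen figure cannot tell bridges from rings, and it can look ideal while Tg falls.

6. If reprocessing matters, test exchange by fast scanning calorimetry. Cool at 0.005–0.1 K/s, heat at 50–1000 K/s, and look for a second endotherm above Tg, which a large excess may eliminate. For event temperature T in kelvin and heating rate β, ln(β/T²) against 1/T has slope −Ea/R.

The ring explanation rests on indirect evidence from one polymer, so let your own spectra and moduli settle the best feed.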